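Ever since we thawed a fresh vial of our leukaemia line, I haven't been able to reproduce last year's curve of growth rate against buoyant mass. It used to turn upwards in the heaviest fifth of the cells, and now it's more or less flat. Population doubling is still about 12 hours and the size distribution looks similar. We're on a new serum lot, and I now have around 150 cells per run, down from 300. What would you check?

I'd check sampling first. Your heaviest fifth now holds about 30 cells instead of 60, and the upturn may have rested on the largest few. Draw 150 cells at random from each old run a thousand times, analyse them with today's script, and count how often the curve looks flat. If that's common, you may have no discrepancy at all. Pool three or four new runs, using identical mass bins in picograms and bootstrapped intervals.

If the upturn survives subsampling, ask why your count halved. Settling, a partial clog or stricter peak matching can selectively remove large or fast-growing cells while barely changing the overall distribution. Compare the top few percent of masses and the rejection rate by mass between years, then clean the chip, run beads and resuspend regularly. Check temperature, pH and time out of the incubator too. Look at last year's heaviest cells as well, since doublets or mismatched peaks could have created the upturn. Dividing growth rate by mass helps here, because a doublet grows twice as fast in absolute terms but normally per unit mass.

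Next comes the culture. An unchanged doubling time says little about one fifth of the cells, so serum or the thaw could still matter. Give the cells two to three weeks after thawing, test for mycoplasma, and harvest at last year's density and time since feeding. Run a DNA stain, because the old culture may have acquired a tetraploid subpopulation that the fresh vial lacks.

If the difference persists, grow the new cells in old and new serum for a week and measure them on the same days, adding a vial frozen from last year's culture if you have one. With no old serum left, try a third lot. An upturn that follows the serum or the vial is real but depends on conditions. If well-sampled runs stay flat throughout, I'd trust those and treat last year's upturn as unconfirmed.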